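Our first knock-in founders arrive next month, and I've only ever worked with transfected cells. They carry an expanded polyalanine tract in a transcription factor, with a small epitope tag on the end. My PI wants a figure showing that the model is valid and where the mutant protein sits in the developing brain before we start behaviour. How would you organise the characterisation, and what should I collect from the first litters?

I'd build the figure around correct allele, expression, localisation and early phenotype. Breed founders to wild types and characterise F1 onwards, since founders can be mosaic.

- Sequence across the tract, tag and both junctions, and check copy number. The repeat is GC-rich, so use betaine or DMSO to stop the expanded allele dropping out of the PCR.
- Collect brains at about E12.5, E15.5, P0 and P21, adjusted to your factor's expression window, aiming for four to six per genotype from at least three litters.
- Freeze half for qPCR (one primer in the tag) and westerns on SDS lysates, keeping the insoluble pellet because expanded proteins can aggregate.
- Fix the rest in 4% PFA (two to four hours for embryos, perfusion for older pups) and cryosection. Co-stain for the tag, the factor itself, a lineage marker and DAPI, scoring nuclear versus cytoplasmic signal.
- Record genotype ratios, sex, weight and survival, and keep tissue from every animal for genotyping.

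Wild-type littermates are your negative control for the tag. A tagged normal-length line is the ideal comparison, but otherwise use the antibody against the factor in both genotypes. Don't count on the aggregates seen in transfected cells, as endogenous levels may simply give less nuclear protein. Confirm expression in lysate first, since even two antibodies can miss a scarce or masked repeat protein in sections. That may not affect polyalanine, but if only the lysate is positive, report the protein as expressed with unknown localisation. Add a known target gene as a functional readout, and secure your breeders before harvesting whole litters.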